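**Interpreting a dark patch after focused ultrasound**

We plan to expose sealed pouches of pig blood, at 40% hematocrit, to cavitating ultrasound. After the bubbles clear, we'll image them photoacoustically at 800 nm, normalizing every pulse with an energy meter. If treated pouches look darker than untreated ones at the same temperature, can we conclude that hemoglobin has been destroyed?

**Best answer**

Laser drift is the usual worry, but your pulse normalization covers it.

The harder issue is that you are inferring chemical loss after a treatment that also breaks structures. Dense suspensions can respond differently to light once their particles are disrupted, with every absorbing molecule preserved. Reduced scattering may be responsible, though nobody has settled it.

Cavitation bursts red cells, so you might claim destruction where there was only release.

In concentrated human blood, near-infrared photoacoustic estimates of hemoglobin decline roughly in step with the fraction lysed, despite an unchanged total. Suspect this in pig blood, and check it. Add fully lysed, clarified blood to untreated blood from the same animal at 0, 10, 20 and 30% of the mixture, then image in matching pouches. Assay total hemoglobin independently throughout, and spin hematocrits. If treated pouches retain their hemoglobin and dim as much as standards with the same intact hematocrit, lysis is enough to explain the darkness.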